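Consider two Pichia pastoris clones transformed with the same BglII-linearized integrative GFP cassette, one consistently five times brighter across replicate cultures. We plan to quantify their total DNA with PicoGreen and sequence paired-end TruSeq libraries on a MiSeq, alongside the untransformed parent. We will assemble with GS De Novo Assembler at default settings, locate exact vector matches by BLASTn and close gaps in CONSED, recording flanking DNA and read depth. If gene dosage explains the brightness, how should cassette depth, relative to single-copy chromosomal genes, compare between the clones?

It helps to follow the cassette from the cell's side. It enters as linear DNA and is integrated, sometimes as a tandem array, after which it is copied once per division with its chromosome. Harvesting, chilling and waiting can change GFP expression within minutes to hours, but they do not change copies per genome. An array can lose copies by recombination, though the altered cells would have to take over much of the culture to shift the depth. Consistent brightness across replicate cultures argues against that.

The other concern is what happens after lysis. Total DNA includes abundant mitochondrial DNA, and an occasional library chimera or assembly error could join it to the cassette. A head-to-tail array can also collapse into one contig that looks circular. Either could suggest a plasmid that isn't there, so any such junction needs many independent spanning pairs, at a depth comparable to its flanks, before you believe it. However, rare chimeras would contribute a tiny fraction of cassette reads, and a wrong join does not change how many GFP reads were sequenced. It could mislead you about location, but it is very unlikely to create or erase a fivefold difference. Mapping the reads back to one copy of the GFP sequence keeps the count independent of the assembly and avoids any promoter or marker sequence shared with the host.

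If dosage explains the brightness, GFP depth divided by single-copy nuclear gene depth should be about five times higher in the brighter clone. If the dim clone has one copy, expect ratios near one and five, while two copies would give about two and ten. The parent should have essentially no GFP reads. The difference could be somewhat above fivefold if expression per copy tails off, whereas similar normalized depths would point to something other than dosage.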